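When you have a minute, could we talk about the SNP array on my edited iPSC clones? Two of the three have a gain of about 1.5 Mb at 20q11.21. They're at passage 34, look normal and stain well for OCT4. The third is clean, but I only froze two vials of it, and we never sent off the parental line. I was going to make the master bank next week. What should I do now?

Hold off on the master bank, and plan around the clean clone. This is a common culture-acquired gain, usually spanning BCL2L1, which gives a survival advantage and can alter differentiation. Normal morphology and OCT4 are typical.

1. Thaw one clean vial with 10 µM Y-27632 for the first day, leaving the other untouched. Passage as clumps, away from the other clones, and freeze six to ten seed vials as soon as possible.
2. Send off the parental line, ideally from the passage you edited. Leftover DNA will do. If it carries the gain, look for an earlier, clean stock, since your control is affected too. If not, the gain probably arose or was selected during cloning or later culture.
3. Retest the recovered clone by copy number ddPCR or interphase FISH. Arrays can miss mosaicism below roughly 10 to 20%, and G-banding usually misses a gain this small.
4. If it passes, bank within a few passages, then check a thawed vial for 20q, karyotype, the edit, identity and mycoplasma.

You'll want a second independent clone anyway, so screen any early freezes of the affected two, or re-edit from verified parental cells. That is also your fallback if the clean clone fails. Keep the affected cultures for protocol practice only, as the gain could masquerade as an effect of your edit.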